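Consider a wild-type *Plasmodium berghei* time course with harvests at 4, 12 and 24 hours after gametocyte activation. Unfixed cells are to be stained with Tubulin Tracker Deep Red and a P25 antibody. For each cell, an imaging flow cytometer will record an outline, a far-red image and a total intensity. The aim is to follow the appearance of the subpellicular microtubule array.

A microtubule fluoresces only if dye reaches it. As a rough model, background-corrected signal is S = k × A × M, where k covers binding and detection, A is dye access and M is polymer content. Between stages, therefore,

S₂₄/S₄ = (A₂₄/A₄) × (M₂₄/M₄).

Reading brightness as polymer assumes equal access. Yet 4-hour zygotes admit the probe, while access in intact 24-hour ookinetes appears close to zero. Signal can thus fall while about 60 microtubules are being assembled.

It follows that A must be raised before staining. Expose the 24-hour cells to lysophosphatidylcholine (250 µg/mL, 2 minutes), wash, and stain at 1:2000 for 45 minutes at room temperature.

This opens only some cells, and A remains unknown. Consequently, gate on P25 and morphology, state the fraction labeled, and compare spatial patterns across stages. A dark cell cannot establish that M is zero.

The model rests on qualitative evidence, and results elsewhere are mixed, so test it with paired treated and untreated aliquots. Split the 12-hour harvest too, because the time at which access drops is unknown.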